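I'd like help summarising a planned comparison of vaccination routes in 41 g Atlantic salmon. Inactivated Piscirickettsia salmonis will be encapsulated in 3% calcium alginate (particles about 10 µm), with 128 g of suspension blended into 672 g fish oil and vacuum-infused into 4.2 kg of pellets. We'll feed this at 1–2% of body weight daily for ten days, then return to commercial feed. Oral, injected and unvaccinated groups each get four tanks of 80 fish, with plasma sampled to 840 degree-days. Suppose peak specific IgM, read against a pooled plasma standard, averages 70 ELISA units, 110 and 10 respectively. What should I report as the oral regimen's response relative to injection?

Report that the oral regimen produced about 60% of the injected group's peak specific IgM response above background. Subtracting the unvaccinated value gives (70 − 10)/(110 − 10) = 0.60. The raw ratio of 64% is slightly higher because it counts background signal as response.

With any oral vaccine, it is fair to wonder whether the fish will eat less and so be underdosed. Here, the 128 g of suspension contains roughly 4 g of alginate in 5 kg of finished feed, or under 0.1%. The particles are only 10 µm across and are carried into the pellets in fish oil, which salmon readily accept. That is very unlikely to affect appetite over ten days, so the comparison needs no adjustment for palatability.

Give the three group means with a confidence interval for the ratio, using the four tanks per group as replicates. Suitable wording would be: "Ten days of oral vaccination elicited a peak plasma specific IgM response approximately 60% of that following injection, after subtraction of unvaccinated control values."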